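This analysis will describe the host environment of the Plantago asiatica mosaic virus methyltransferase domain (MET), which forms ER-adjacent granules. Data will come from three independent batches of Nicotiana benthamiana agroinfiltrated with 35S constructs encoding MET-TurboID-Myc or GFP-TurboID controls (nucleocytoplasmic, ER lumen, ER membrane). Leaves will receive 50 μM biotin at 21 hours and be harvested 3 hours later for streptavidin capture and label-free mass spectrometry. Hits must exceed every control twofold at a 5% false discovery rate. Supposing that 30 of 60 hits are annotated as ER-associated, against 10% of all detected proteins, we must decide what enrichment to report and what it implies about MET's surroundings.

We will report a fivefold enrichment of ER-associated proteins among MET hits: 50% (30 of 60), against 10% of all detected proteins. We will read this as evidence that MET occupies an ER-associated neighbourhood, consistent with the position of its granules.

A random set of 60 detected proteins would contain about six with this annotation, so 30 is far beyond chance. We will give the counts, a Fisher's exact test corrected for the number of categories examined, and a 95% interval, which is roughly fourfold to sixfold. Detected proteins are the appropriate background because the whole proteome includes many that are not expressed in these leaves or recoverable by this method.

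Any enzyme near the ER could label ER proteins through casual encounters over three hours. For that to explain our result, however, those proteins would have to be recovered at least twice as strongly with MET as with a control anchored in the ER membrane itself. Provided the fusions have broadly comparable expression and activity, ordinary bystanders will mostly fail that test, just as common soluble proteins will fail against the nucleocytoplasmic control. Agroinfiltration and biotin treatment are shared by all groups. An ER signal that survives these comparisons therefore points to a particular subset of ER-associated proteins around MET.

The figure describes proteins preferentially labelled by MET, with each counted once regardless of abundance, so it does not measure how much of a granule is ER material. Labelling also indicates proximity, which need not involve direct binding. We will rank all 60 hits by enrichment over their strongest control and group them by function, treating the other 30 as candidate members of the same environment.

The summary will read: "ER-associated proteins were fivefold overrepresented among MET-proximal proteins, supporting a close association between MET and the ER."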